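A chemist used to ion-exchange cartridges would expect fluorinated pollutants to stay put during an organic wash. On amine-coated magnetic particles, though, acetone alone releases them, probably because the attraction is partly hydrophobic. Wash the fat from a milk extract that way, and you may pour away most of what you came to measure.

Now take a crab. One of its molting hormones is stored in small patches of an organ that becomes very fragile at the molt. Lose those patches while dissecting, and you'll think the hormone was secreted. In each case, getting the sample ready removes something that the conclusion depends on.

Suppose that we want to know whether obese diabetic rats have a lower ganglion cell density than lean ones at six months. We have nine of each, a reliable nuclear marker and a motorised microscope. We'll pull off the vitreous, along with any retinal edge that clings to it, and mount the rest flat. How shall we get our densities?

Notice that cleaning takes some specimen with it, and from one location. Unless the target is uniform, what's left will tell a distorted story. Pulling off the vitreous is our acetone wash, and the edge is our lost patch. But the crab loses its richest tissue, and we lose our poorest. Take away 15% of the area at a third of the mean density, and density rises about 12%. If diabetic retinas lose more, real cell death could be hidden.

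Counting totals won't rescue us, because peripheral loss lowers those while it inflates density. And we needn't reject every incomplete specimen, as we would with the crab, because we can map what survives. Mark superior, close the relief cuts on the computer, and line everything up on the optic disc. Keep only the region found in all eighteen retinas, and compare density there, one value per animal.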